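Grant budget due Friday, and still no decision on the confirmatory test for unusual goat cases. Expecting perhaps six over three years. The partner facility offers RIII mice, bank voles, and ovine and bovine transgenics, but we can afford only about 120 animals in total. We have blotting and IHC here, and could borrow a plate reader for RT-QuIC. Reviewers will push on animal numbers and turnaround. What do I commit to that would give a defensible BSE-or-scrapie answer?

Commit to blotting and IHC on every case, followed by bioassay of one homogenate in ovine ARQ, ovine VRQ and bovine transgenics where BSE cannot be excluded. Confirm that the facility has all three. Goat BSE tends to transmit least efficiently in VRQ mice, whereas band size alone misleads, since BSE can give 21 kDa and scrapie 19 kDa in some hosts.

1. Allocate 90 mice to cases, at five per line for each of six goats. Justify this as strain typing, since at a 50% attack rate five mice give a 97% chance of at least one positive.
2. Use 30 for reference groups, with goat BSE and classical scrapie in each line. Ask whether the facility's existing controls in those exact lines, including CH1641, could replace these.
3. Reserve any animals saved for second passage of ambiguous results.

Define the call in advance as agreement of transmission efficiency (attack rate weighted for shorter survival), individual blots and brain pathology with the references. Lowest efficiency in VRQ mice flags BSE, supported by heavy diglycosylation in bovine mice. This profile is provisional, and small groups, low titre or mixtures could blur it, so send discordant or poorly transmitting cases to the national reference laboratory as inconclusive.

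Promise a provisional answer in two to four weeks and bioassay results in 12 to 24 months. Budget housing accordingly, and state that late cases will outlast the grant.

RIII mice offer a cross-check and historical comparisons, but they are slow and some scrapie transmits poorly. Voles suit scrapie characterisation better than BSE detection. Keep RT-QuIC exploratory, and for faster supporting evidence, get a quote for discriminatory PMCA before Friday.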